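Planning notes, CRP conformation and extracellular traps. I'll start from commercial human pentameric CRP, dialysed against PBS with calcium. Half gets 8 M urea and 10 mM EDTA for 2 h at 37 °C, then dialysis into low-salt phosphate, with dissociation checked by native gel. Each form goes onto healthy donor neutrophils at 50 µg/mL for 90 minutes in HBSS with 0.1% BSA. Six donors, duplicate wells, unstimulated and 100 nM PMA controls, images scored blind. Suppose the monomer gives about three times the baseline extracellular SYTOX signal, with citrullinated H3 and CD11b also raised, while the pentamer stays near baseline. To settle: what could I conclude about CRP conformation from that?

Splitting one CRP lot helps you, because contaminants in the starting material go into both arms and dialysis removes azide. Endotoxin could still enter during the monomer's extra handling, but with clean reagents it is unlikely to explain a threefold DNA signal in 90 minutes. Neutrophils respond relatively weakly to trace endotoxin without serum, although CD11b is more sensitive. Measuring it in both final stocks is a reasonable check.

The preparations also differ in buffer and possible urea or EDTA carryover. Thorough dialysis followed by dilution into HBSS should leave far too little of either to injure cells. The low-salt buffer would matter if it made up a large share of the well, but a stock near 1 mg/mL contributes only about 5%. Simple leakage would also explain the combination of extracellular DNA, citrullinated H3 and raised CD11b less well than activation does.

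Finally, monomeric CRP can self-associate at physiological salt, so your gel does not establish exactly what the cells encounter. That tendency is a property of the dissociated protein, so it limits claims about free single subunits without undoing the comparison.

You could reasonably conclude that CRP's effect depends on its conformation: at 50 µg/mL over 90 minutes, urea-dissociated CRP activates healthy neutrophils and promotes trap release, while the pentamer does little. Images showing citrullinated H3 on extracellular DNA strands would secure the trap identification. The result would not identify the receptor or show that CRP dissociated in vivo acts equally strongly.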